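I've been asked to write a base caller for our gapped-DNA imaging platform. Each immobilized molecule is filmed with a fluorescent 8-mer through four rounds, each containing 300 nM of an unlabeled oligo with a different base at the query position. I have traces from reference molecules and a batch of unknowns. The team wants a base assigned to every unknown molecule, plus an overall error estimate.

These traces arise from repeated probe visits, so a molecule's localization count reflects how often the probe lands multiplied by how long it stays. The matching oligo can reduce both. It occupies vacant gaps, and at a few hundred nanomolar it can also sharply abbreviate visits without needing a designed toehold. If I hard-code one lifetime, my caller could reject the short events of the correct round as noise and misjudge its confidence.

First, then, I need reference titrations from zero to 600 nM, with matched and singly mismatched oligos kept separate. I'll extract frequency, counts and population-weighted mean dwell for each condition, then try 1/τ = 1/τ₀ + kC against concentration C. Not every lab finds shortening, so I'll keep a constant lifetime if our references support one. I also want faster frames to expose missed visits, and an oligo-free last round so that a lost site can't pass for a match.

Then I'll drop sparsely sampled molecules, pick the round with the fewest localizations, and call the base complementary to that oligo's query base. The error estimate will come from held-out known targets.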